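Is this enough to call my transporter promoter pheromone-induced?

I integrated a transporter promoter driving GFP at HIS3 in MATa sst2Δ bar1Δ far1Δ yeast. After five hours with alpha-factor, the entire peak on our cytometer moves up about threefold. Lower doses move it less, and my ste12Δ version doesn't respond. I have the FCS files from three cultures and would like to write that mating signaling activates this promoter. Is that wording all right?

Your data don't support that yet, because an unregulated promoter could behave identically. In sensitized strains, pheromone can increase reporter protein per cell around three- to fourfold even from constitutive promoters. This effect rises with dose, can move the whole peak, and disappears without Ste12. Your FAR1 deletion stops arrest, but the cells still shmoo and brighten. What you measure is the specific change multiplied by this general boost, so threefold could be all boost.

Repeat the experiment as follows.

1. Integrate the same GFP at HIS3 under the PGK1 and TDH3 promoters in your background. Run those strains and the GFP-free parent beside yours at each dose and time.
2. Collect side scatter (SSC), which stands in for size and shape. Make sure a gate drawn on untreated cells isn't discarding shmoos.
3. Subtract the parent's autofluorescence under the matching treatment to get F. Your raw ratio is R = F(treated)/F(untreated).
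4. Work out N = F/SSC on a linear scale, then N(treated)/N(untreated). This is the key correction.
5. Look at the constitutive strains first. Their normalized ratios should be close to one. If they aren't, scatter is an inadequate correction in your setup.
6. Take their raw fold changes as the boost B for each condition, and cross-check with R/B, including the replicate error in both. Use your own B, since my rough figure comes from strains that also overexpress the receptor.
7. Read a corrected value near one as no detectable specific regulation. A value clearly higher suggests induction, and one clearly lower suggests repression. Confirm either by measuring mRNA.

Show raw and corrected numbers together. If you can't run the controls, you can write: "Alpha-factor raised GFP fluorescence per cell about threefold, and this required Ste12. The assay does not separate regulation of the promoter from a general rise in reporter per cell."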